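Anyone growing single mammary cells in gel would naturally assume that a well without a visible organoid held no progenitor. Yet some progenitors make clones too small to notice, and replating apparently empty wells reveals colony-forming cells. A population that makes small clones therefore seems poorer in progenitors than it is.

The general trouble is that a criterion suited to the most obvious positives gets used to declare everything else negative.

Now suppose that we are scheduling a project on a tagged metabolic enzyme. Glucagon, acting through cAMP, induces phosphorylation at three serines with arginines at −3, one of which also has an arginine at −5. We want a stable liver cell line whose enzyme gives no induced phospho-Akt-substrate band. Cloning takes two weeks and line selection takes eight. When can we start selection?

That depends on how we decide which serines count. The full consensus is our visible organoid, and the two partial matches are the wells we might never replate. Write them off, and we could spend eight weeks selecting a line that still gives the band.

The cases differ in one useful way. Small clones give little output, but a partial match need not give little signal. Motif fit cannot tell us its share.

Akt-substrate antibodies can detect PKA-type sites lacking the −5 arginine, so schedule for combined mutations. Clone singles, doubles and the triple together. Then allow time for transient transfections beside wild type, with and without glucagon, normalising each signal to recovered enzyme. Start selection only when you have a mutant whose induction is at background and whose catalytic activity is intact.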